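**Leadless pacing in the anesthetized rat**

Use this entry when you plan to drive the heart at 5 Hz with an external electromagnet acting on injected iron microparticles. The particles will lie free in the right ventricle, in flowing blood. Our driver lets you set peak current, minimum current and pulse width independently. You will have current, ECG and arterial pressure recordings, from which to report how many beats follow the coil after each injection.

The natural approach is to guard against washout by raising the minimum current or shortening the gaps, but this can defeat the pacing itself. At this rate in rats, a holding current one-quarter of the pulse size, or gaps of 40 ms, leaves about a tenth of the captured beats or fewer, although enough particles stay behind.

1. Inject 15 mg of 7.6 µm particles intravenously, and apply about 0.2 T and 42 T/m steadily for 30–60 seconds. This gathers them in the ventricle. Set the current for your own coil and working distance, since both affect the field.
2. Set the minimum to zero and deliver square pulses, 40 ms on and 160 ms off. This is the choice that matters most. These timings give capture, although they are not a proven optimum.
3. Verify zero current between pulses and fit a low-coercivity core, because a core that stays magnetized leaves a field behind. Rise and fall times near 20 ms are sufficient.
4. Score beats that keep time with the coil on arterial pressure, because the pulses distort the ECG.
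5. Plan around 4–20 seconds of capture, which is all that most rats give. Few particles remain afterward, so washout probably explains the decline.
6. Test any other waveform, because the effects of smaller holding currents and intermediate gaps are unknown. Count its captured beats, then go to the step 2 settings without adding particles. If capture rises, abandon the alternative. If both fail, inspect particle load, magnet position and field.
7. For any other result, compare the waveforms in separate, freshly loaded animals. Fading handicaps the second waveform on a shared load, so an equal or lower count proves nothing.

Use the step 2 settings and tolerate the particle loss unless the comparison in step 7 supports a change.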